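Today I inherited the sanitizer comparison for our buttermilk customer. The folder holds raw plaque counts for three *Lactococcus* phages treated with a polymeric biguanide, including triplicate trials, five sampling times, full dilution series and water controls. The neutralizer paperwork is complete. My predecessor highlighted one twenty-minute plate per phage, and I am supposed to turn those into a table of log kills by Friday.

The unhighlighted counts matter most here. This chemistry can aggregate phages without breaking them, and an aggregate scores once however many infectious particles it holds. Showing that the neutralizer works says nothing about what happened before it was added.

I'll start by converting every readable plate to a titer and plotting them all against time, trial by trial. Dead phages don't return, so I'll flag any upswing larger than the variation in water.

Next come adjacent tenfold dilutions plated at equal volumes. With N plaques between them, the more dilute plate should hold about N/11, with standard deviation 0.29√N. For a total of 110, that means ten, give or take three.

Where either test keeps failing, my table will say that aggregation is suspected and kill cannot be quantified. I'll list the largest trustworthy titer at or after twenty minutes as a lower bound on survivors. Elsewhere I'll enter log₁₀(control/treated), headed "reduction in plaque-forming units."

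Evidence for this effect is thin and qualitative, so I'll ask for electron micrographs of treated and untreated phage to distinguish intact clusters from empty heads and broken tails.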